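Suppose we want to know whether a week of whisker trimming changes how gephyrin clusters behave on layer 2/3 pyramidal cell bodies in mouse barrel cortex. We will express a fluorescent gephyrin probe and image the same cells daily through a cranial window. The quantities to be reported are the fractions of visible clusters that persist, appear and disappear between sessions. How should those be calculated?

Begin with what produces a spot. The probe binds gephyrin, and a spot is recorded wherever enough signal gathers to pass the detection threshold. Each image is therefore a list of detectable clusters.

Turning that list into a synapse count would take a further relation: gephyrin-positive synapses = all inhibitory synapses × fraction detected. On these somata the fraction is only about two-thirds to four-fifths, so requiring gephyrin undercounts synapses. Labs differ on this, and anyone counting somatic synapses should check their own tissue by identifying them from presynaptic markers plus GABA-A receptors, then scoring gephyrin.

Our quantities, however, concern visible clusters. The total number of synapses appears in none of them, so the fraction detected never enters.

Hold the imaging settings and threshold constant, register successive stacks, and match the spots. If the earlier session has N clusters, of which L are lost, and G new ones appear, then persistence = (N − L)/N, loss = L/N and gain = G/N. Compare these between groups of mice, and report them as gephyrin cluster turnover.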